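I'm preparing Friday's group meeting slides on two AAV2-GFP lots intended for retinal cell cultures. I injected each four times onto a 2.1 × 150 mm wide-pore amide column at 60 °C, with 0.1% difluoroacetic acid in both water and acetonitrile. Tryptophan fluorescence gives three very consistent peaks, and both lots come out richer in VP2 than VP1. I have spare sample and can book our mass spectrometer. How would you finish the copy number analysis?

Spend your spare sample on a 25 °C run before making that slide. Your VP2 excess may come from the oven: heat reduces retention on the amide phase, the neighboring peaks overlap, and the software awards some VP1 to VP2. A roughly twofold underestimate of VP1:VP2 can hide behind excellent repeatability.

First, load at 85% acetonitrile and try 64.5% to 58.5% over 21 minutes at 0.1 mL/min. Keep recording long enough to catch the delayed peaks.

Next, repeat one lot at 45 and 60 °C with that gradient. A closing valley, with VP1 falling and VP2 rising by similar amounts, points to overlap. Experience with this setting is limited, so let your own resolution, recovery and carryover decide.

Then calculate copies from the best resolved traces as 60 × (area/tryptophan count), divided by the sum of those quotients for all three proteins.

Finally, book the spectrometer. Identify proteoforms by deconvolution, add their extracted ion areas for each protein, and normalize to 60. Show both estimates on Friday, since neither detector gives absolute composition.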